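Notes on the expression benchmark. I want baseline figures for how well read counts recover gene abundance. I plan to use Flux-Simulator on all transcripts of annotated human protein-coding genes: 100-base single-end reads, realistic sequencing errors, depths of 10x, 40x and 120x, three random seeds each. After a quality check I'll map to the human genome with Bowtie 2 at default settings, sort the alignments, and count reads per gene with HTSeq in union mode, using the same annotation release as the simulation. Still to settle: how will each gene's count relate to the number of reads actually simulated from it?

I start with what each step does to a read from a spliced transcript. The simulator joins exons, but the genome still contains the introns, and Bowtie 2 cannot make spliced alignments. Its default end-to-end mode cannot clip the overhang either. A few overhanging bases may pass as mismatches, but most junction reads will fail to align or land on a processed pseudogene, which conveniently lacks introns. Since internal human exons are typically only 120 to 150 bases long, I would roughly expect a quarter to two fifths of 100-base reads to be affected. That far exceeds losses from sequencing errors.

Sorting changes nothing, but counting does. HTSeq discards reads with low mapping quality and, in union mode, those overlapping multiple genes. This is modest overall but severe for close paralogues and overlapping genes. It also assumes stranded data by default, so an unstranded simulation would lose about half the remaining reads unless I set that option to no.

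I therefore expect counts to fall systematically below the simulated numbers, by a gene-specific fraction. Unique single-exon genes and those dominated by a long final exon should be nearly fully recovered, while genes built from many short exons could lose well over half. Correlation may still look good because abundance spans orders of magnitude, and neither depth nor extra seeds will remove the bias. For a representative baseline, I would use STAR or HISAT2, match the strand setting, and trace the remaining losses through the simulated read names.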